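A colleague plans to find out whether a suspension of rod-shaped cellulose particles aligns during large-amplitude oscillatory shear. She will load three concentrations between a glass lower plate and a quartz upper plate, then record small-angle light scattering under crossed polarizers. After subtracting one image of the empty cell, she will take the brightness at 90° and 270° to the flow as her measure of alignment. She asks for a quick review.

Each image will contain light from the plates and optics as well as from the suspension. The apparatus alone can produce streaks at 90° and 270°, even under crossed polarizers, and these look like scattering from domains elongated along the flow. They can come and go as the lower plate turns, so her single background could look clean while her measurements overstate alignment.

The essential change is to image the empty cell through a full turn of that plate, with the beam position, polarizers, exposure and gain she will use for samples. If streaks appear, she should try cleaning or a clear plate position, repeat the blanks, and run one sample before and after to compare patterns.

For persistent streaks, one option is to mask the sectors they cover in the blanks, using the same mask and scattering-vector band at all three concentrations. This also discards real signal, so she must list the excluded angles.

She should count streaks as alignment only if all blanks are clean and the streaks survive cleaning and reloading and follow deformation reproducibly.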